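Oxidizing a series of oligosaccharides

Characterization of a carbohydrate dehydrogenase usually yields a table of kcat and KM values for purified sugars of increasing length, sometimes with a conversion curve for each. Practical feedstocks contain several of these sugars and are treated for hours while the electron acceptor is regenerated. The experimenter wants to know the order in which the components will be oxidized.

The table supplies only a hypothesis. Neither similar efficiencies nor similar individual curves guarantee equal consumption under competition, where longer chains may gain an unexpected advantage. Because evidence for that tendency is narrow, each enzyme needs its own test. Combine the sugars in equimolar amounts under the intended reaction conditions, and quantify every substrate and product chromatographically while conversion is still incomplete. For sugars A and B with fractional conversions f, selectivity equals ln(1 − fA)/ln(1 − fB). Where this differs from the kcat/KM ratio beyond their uncertainties, use the mixture value.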